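Seeing the same disordered crust on coated and uncoated enamel, a hasty reader would decide that the coating cannot guide crystal growth. The fault may lie with a concentrated mineral bath, which probably precipitates regardless of the surface. In a slower medium, a capable coating produces ordered rods.

An empty library after subtractive hybridization can mislead too. This DNA enrichment method has two annealing steps, and a very long first step exhausts the single strands needed for the second. Shortening it restores product, as does adding a crowding agent afterwards. Both failures come from overdoing something useful.

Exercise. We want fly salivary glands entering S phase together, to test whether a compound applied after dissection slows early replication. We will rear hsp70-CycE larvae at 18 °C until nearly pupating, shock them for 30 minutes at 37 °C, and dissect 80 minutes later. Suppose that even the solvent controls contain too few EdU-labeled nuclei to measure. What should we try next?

Solution. A weak response to a strong treatment invites a still stronger one. If the treatment is already beyond its peak, however, it is causing the weakness, and escalation will not help. The shock here matches the concentrated bath or the prolonged annealing, and the missing early nuclei match the missing rods or library. We might wrongly discard a sound fly stock, or wait longer and measure the compound against a mixture of stages.

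Unlike the hybridization, this system has no established additive to compensate, so turn the heat down. Entry after 37 °C is tardy and dispersed, probably because the shock halts transcription and cells recover out of step. Give 30 minutes at 35 °C instead, after which nuclei enter across roughly 20 minutes. Stay with larvae about to pupate, in which natural replication has largely ceased, and dissect after 70–90 minutes at room temperature. Before adding the compound, check this window in your own stock against unshocked larvae, looking for early patterns in nearly all nuclei.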